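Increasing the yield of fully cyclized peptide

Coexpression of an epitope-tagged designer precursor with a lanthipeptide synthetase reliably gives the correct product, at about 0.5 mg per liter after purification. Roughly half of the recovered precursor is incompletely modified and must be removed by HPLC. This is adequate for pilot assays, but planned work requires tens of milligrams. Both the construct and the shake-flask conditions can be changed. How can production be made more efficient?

The best first move is to raise the ratio of active synthetase to precursor, then increase cell density. Complete modification would only double the yield, so tens of milligrams will also require more biomass or better expression.

First, examine the incomplete material by LC-MS with thiol alkylation. Missing dehydrations suggest limiting enzyme or a poor substrate. Full dehydration with free cysteine points to slow cyclization, while an extra 307 Da indicates glutathione addition. Then compare the following in 25 to 50 mL cultures, scoring correct product per liter.

1. Rebalance expression. Put the precursor on a lower-copy plasmid or weaken its ribosome binding site, while keeping the synthetase well expressed. With separate promoters, induce the enzyme an hour or two earlier.
2. Allow more time at lower temperature. Compare 18 and 25 °C at 0.1 and 0.5 mM IPTG, harvesting at 20 and 40 hours. Check that the synthetase is soluble, since making more insoluble enzyme won't help.
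3. Move or swap the epitope. Charged tags near the core can hinder modification, so try the tag ahead of the leader with the native junction restored. If it is FLAG and must stay near the ring, compare the more neutral HA, especially with ProcM. Tolerance depends on the enzyme, and NisBC can accept FLAG.
4. Grow denser cultures. Use Terrific Broth in baffled flasks filled to no more than a fifth, inducing at OD600 1.5 to 2. This often gives several times the biomass of LB, but recheck conversion.
5. Improve accumulation and recovery. An N-terminal SUMO fusion can help a poorly expressed or degraded precursor. Check the pellet too, because extraction with 6 M guanidine may recover substantial product.

Combine the winners and confirm at 1 L before scaling. At 3 mg per liter, 10 L would supply 30 mg, whereas a yield still near 1 mg per liter makes a fed-batch fermenter the better choice.

Keep the incomplete HPLC fractions. If they retain the leader and lack adducts, purified synthetase with ATP, magnesium and TCEP may finish them. Dehydrated material can also cyclize near pH 8 to 9, but its stereochemistry must be checked.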